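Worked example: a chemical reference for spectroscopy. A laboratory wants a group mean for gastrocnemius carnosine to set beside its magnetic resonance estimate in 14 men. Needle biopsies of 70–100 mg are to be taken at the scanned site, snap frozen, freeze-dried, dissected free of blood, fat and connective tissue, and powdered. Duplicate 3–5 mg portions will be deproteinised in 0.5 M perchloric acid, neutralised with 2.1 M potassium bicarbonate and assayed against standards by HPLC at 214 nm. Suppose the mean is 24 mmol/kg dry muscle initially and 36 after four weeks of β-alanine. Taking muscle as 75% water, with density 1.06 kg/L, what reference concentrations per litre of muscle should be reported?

Report about 6.4 mmol/L of muscle initially and 9.5 mmol/L after β-alanine, a rise of about 3.2 mmol/L, or 50%.

Muscle that is 75% water contains 0.25 kg of dry matter per kilogram. A litre weighs 1.06 kg and so contains 0.265 kg of dry matter. The concentrations are therefore 24 × 0.265 = 6.36 mmol/L and 36 × 0.265 = 9.54 mmol/L.

One might wonder whether so small a biopsy can represent the scanned muscle, since fast fibres hold more carnosine than slow fibres and their proportions vary locally. However, each sample contains hundreds of fibres or more, comes from the scanned site, and is cleaned and mixed as a powder. The remaining sampling error will push some values up and others down. Even a rough allowance of 10–15% per biopsy shrinks to about 3–4% in a mean of 14 men, far below the 50% rise. The two means are sound references to set beside the spectroscopy estimates.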